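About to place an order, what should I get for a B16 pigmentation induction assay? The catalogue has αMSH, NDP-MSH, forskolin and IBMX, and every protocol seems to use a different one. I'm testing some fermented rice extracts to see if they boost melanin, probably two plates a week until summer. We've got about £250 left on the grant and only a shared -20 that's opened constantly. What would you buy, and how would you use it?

Buy the smallest vial of αMSH, plus 10 mg of forskolin if affordable. B16 cultures lack keratinocyte αMSH, so extracts that amplify it can look inactive. How often is unknown, so test each with and without the highest dose that does nothing alone (titrate around 0.2 nM), against matching extract-free wells. Freeze single-use aliquots in a box at the back.

For positive controls, use 20 nM αMSH or forskolin, which tolerates a busy freezer better. Keep these wells separate, since full stimulation could mask modest effects.

Dissolve forskolin in 2.44 mL DMSO (10 mM) and freeze 25 µL aliquots. Use 10 µM for 72 hours, with 0.1% DMSO throughout. Try 5, 10 and 20 µM first, expecting roughly twofold or more.

IBMX at 100 µM is a cheap alternative control, while NDP-MSH is worthwhile only for studying the MC1 receptor.

Use phenol red-free DMEM, include cell-free extract blanks and check the pH, because acidic ferments can suppress pigmentation.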